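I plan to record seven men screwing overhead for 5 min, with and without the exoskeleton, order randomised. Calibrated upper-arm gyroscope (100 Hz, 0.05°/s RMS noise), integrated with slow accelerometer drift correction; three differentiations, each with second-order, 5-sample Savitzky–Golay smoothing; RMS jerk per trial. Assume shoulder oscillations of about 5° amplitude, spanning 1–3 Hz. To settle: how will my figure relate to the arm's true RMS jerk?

Repeated differentiation amplifies noise, so the first thing to check is how that noise compares with your signal. A 5° sinusoid has an RMS angular jerk of about 880°/s³ at 1 Hz, 7,000°/s³ at 2 Hz and 24,000°/s³ at 3 Hz. Because you measure angular velocity, the integration effectively cancels one differentiation. Your gyroscope noise should then contribute roughly 40–120°/s³, depending on whether you use Savitzky–Golay derivative coefficients directly or smooth and take central differences. It adds in quadrature, inflating even the 1 Hz figure by only about 1% or less.

Smoothing could also remove real movement, but five samples cover little of even your fastest cycle. Three passes of the derivative filter lose about 1% at 1 Hz, 3% at 2 Hz and 6% at 3 Hz, and smoothing with central differences loses less. Arm acceleration can contaminate the accelerometer's tilt estimate, but a slow correction passes little of that at these frequencies.

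For the motion you describe, your figure should closely match the upper arm's true RMS angular jerk, probably reading a few per cent low and at worst about 6% low. Trim the filter transients at each end, and it is suitable for comparing the two conditions.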